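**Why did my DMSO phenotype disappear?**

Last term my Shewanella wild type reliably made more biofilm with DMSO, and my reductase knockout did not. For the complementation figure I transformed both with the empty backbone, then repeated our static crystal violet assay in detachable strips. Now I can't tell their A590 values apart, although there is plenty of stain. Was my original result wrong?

**Best answer:** It may well be right. Snap off a stained, dried strip before adding acetic acid, photograph its side and underside, and rate the waterline ring and bottom film individually. DMSO respiration can boost mostly the bottom. Some empty backbones fatten the ring so much that a twofold difference vanishes in the combined extract.

Nobody can promise yours does, so run both untransformed strains beside the transformants, with and without DMSO. Heavier rings in transformants, together with a bottom response only in wild type, would point to masking.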